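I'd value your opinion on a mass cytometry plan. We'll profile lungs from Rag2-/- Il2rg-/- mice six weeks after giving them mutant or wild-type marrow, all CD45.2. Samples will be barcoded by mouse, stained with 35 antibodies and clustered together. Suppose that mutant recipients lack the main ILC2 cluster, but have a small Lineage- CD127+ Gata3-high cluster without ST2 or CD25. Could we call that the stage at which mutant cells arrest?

You would be using what cells look like to say where they came from. However many features an instrument records, it will cluster a recipient's own cells as readily as transferred ones, and a minor resident group becomes conspicuous when the dominant population disappears.

Your barcodes identify the mouse, but don't separate its cells from the graft's. You could therefore describe a mutant arrest stage that contains no mutant cells.

By conventional flow cytometry, these hosts can retain lung cells with just that profile: Lineage- CD127+, sometimes Gata3-high, and negative for ST2 and CD25. Reports are mixed, so check whether they appear in your colony on your instrument. Add identically conditioned, untransplanted hosts to the barcoded pool. Accept Gata3-high cells as donor ILC2s only when they carry both maturity markers and clearly outnumber any in those controls. For the marker-negative cluster, use CD45.1 hosts, or sort the equivalent cells from a reserved aliquot and genotype them. Until then, report its origin as unresolved.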